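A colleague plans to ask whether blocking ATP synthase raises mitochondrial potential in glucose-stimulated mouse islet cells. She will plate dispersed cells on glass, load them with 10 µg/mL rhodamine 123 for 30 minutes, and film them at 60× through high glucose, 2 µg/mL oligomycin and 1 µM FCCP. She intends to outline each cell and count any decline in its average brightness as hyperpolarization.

The recording is suitable, but the analysis needs a nuclear measurement. In the INS-1E line at high glucose, oligomycin dims the mitochondria, whose brightness is supposed to be fixed by quenching, and the cell average declines without any overall hyperpolarization. This is not established for mouse islet cells, but her images will resolve nuclei, so measuring them costs little.

She should first extract mitochondrial images, for example with a spatial high-pass filter, and plot their intensity to see any dimming. A maximum projection of those images over time will show which part of each nucleus remains clear throughout. That patch reports cytosolic dye and should be measured in the unfiltered movie after background subtraction. It must darken with glucose and brighten with FCCP, or she should move to calibrated, nonquenching TMRM. She also needs a second well that receives vehicle in place of oligomycin.

If both nucleus and whole cell decline more with the drug than with vehicle, she can report support for hyperpolarization, leaving its size to calibration. If the cell declines while its nucleus holds steady, she should make no claim of hyperpolarization.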